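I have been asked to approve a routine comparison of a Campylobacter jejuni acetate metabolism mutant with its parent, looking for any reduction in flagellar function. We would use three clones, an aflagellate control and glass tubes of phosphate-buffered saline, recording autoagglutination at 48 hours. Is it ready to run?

“Any reduction” is a lot to ask of one late endpoint. A system with reserves can deliver its full result after substantial damage. I think of bloodstream trypanosomes, whose growth conceals the loss of most of their mitochondrial ATPase until its fuel supply is restricted.

Here a depleted set of flagella could probably still clear the tube, and we would report a false all-clear. The aflagellate control tests only the extreme.

I will revise the plan first. Partial defects can escape both saline and plain Mueller-Hinton broth, yet appear in that broth with 0.002% Tween-20. Since this isn't established for every mutant, I will pilot the three side by side at OD600 1.0. The primary reading moves to 24 hours, with 48 kept to see whether a gap closes.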